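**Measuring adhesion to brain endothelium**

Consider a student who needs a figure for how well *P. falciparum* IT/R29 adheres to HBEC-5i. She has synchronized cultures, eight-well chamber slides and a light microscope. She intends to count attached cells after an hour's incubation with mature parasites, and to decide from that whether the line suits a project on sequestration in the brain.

She should begin with ring stages and coculture them overnight. The rosetting line IT/R29 appears nonadherent in the conventional hour, yet binds some eight times as much with the longer protocol.

Unpurified rings are adjusted to 5% parasitemia and 1% hematocrit in supplemented DMEM-F12 containing 10% fetal bovine serum. Monolayers more than 70% confluent receive 500 µl per well and stand overnight at 37°C in 5% CO₂. With its chambers removed, the slide then lies face down on tube lids for 30 minutes in a 90-mm dish containing 10 ml of warm, bicarbonate-free RPMI at pH 7.2. Ten fields are counted because attachment is uneven.

Laboratories do not all agree on the gain, so she should test both starts under static conditions, with one medium, one gravity wash, and adherent and nonadherent controls. Similar binding above background justifies the short assay under those conditions, while binding by the positive control alone calls for checking wash losses. A clear advantage for rings means she should take her figure from overnight coculture.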